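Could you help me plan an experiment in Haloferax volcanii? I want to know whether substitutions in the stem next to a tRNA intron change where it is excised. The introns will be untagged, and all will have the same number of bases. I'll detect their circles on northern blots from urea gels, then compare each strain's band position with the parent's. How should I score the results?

Score the splice sites from junction sequences. A helix mutation in a tagged fly leucine tRNA reporter slows the intron circle without changing its junction. The cause is unknown, and whether untagged archaeal circles do the same isn't established, so check yours directly.

Write out each expected circle, assuming the usual cuts. Reverse transcribe RNA from the parent and every shifted strain, then amplify with primers facing outward within the intron. Products spaced by one circle length support circularity. Sequence the junctions and align each to that strain's precursor, looking for added exon bases or missing intron bases.

Should a lane contain two bands, a bulk read may represent only one. Try cutting them out of a parallel gel and sequencing them separately. Even matching reads won't prove two intact circles, because nicking or carry-over gives the same junction.

Where junctions differ, map the new boundaries. Where junctions and predicted lengths match, score the strain as having an unexplained shift with no detected splice-site change.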